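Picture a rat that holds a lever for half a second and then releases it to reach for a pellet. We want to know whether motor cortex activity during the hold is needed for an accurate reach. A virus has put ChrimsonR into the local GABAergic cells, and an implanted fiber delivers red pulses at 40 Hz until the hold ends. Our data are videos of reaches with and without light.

Those videos cannot settle it yet. Cortex can stay suppressed far longer than opsin and GABA-A kinetics predict, so at 40 Hz you may be silencing the reach too. About 10 Hz, with 2 ms pulses at 2 mW, can be enough. That figure rests on limited mouse evidence, so record from awake rats at several rates. Keep the slowest that nearly abolishes firing, and confirm that activity returns promptly for the reach. Repeat this wherever you move the fiber, since the superior colliculus can need 20 Hz.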